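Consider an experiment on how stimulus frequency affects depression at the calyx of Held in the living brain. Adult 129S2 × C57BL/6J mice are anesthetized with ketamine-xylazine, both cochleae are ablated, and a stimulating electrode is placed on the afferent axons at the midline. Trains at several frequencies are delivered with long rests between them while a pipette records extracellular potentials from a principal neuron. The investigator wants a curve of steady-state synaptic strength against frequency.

Normalize each train to its first response and average across cells in the standard way. Measure every EPSP by its maximum rate of rise, because the spike obscures its peak. Divide the mean of the plateau responses by the first response, and plot this ratio against train frequency, keeping track of which animal supplied each cell.

More care is needed when mice of this cross are tested with sound. With the ears intact, their principal neurons discharge at roughly 60 Hz in silence. The synapses are probably depressed before the stimulus arrives, and they show little additional decline. Such work is better done in young adult C57BL/6J mice, with emphasis on cells firing below about 20 Hz.

That background activity originates in the cochlea, however, and this preparation has neither cochlea. The afferents rest between trains, so the first response represents a recovered synapse and the full extent of depression is available to measure. Changing strain or sorting cells by spontaneous rate would gain nothing, and the hybrids can be used as planned.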